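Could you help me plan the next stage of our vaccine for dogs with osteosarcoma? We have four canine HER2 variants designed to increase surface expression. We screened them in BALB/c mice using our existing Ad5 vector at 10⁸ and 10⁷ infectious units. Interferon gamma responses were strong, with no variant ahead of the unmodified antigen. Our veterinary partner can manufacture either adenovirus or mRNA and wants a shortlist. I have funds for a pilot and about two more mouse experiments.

Most people would dilute the Ad5 further. That might separate the candidates, but another tie would settle little. The few cells still transduced may each produce enough HER2 to cover for an inferior design. Support for this idea is thin, but changing the delivery lets you check whether you are missing anything.

1. Spend the pilot on unmodified HER2 mRNA in lipid nanoparticles, beginning with 1.5 µg as an intramuscular prime and boost. Choose a dose whose response sits clearly between background and the Ad5 level.
2. Size the groups using n ≈ 16(s/log10 F)². If the standard deviation of log10 responses, s, is 0.3 and the desired fold gain, F, is two, you need about 16 mice each before allowing for multiple comparisons.
3. Compare all five mRNAs, restimulating with unmodified peptides. Estimate each variant's ratio to the control, with a confidence interval, without pooling in the Ad5 data.
4. Eliminate variants whose upper limits fall below F. Use the last experiment to repeat any wins, and verify folding with conformation-specific antibodies.

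Tell your partner that the shortlist still needs testing in dogs, in the chosen format, including for tumour control.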